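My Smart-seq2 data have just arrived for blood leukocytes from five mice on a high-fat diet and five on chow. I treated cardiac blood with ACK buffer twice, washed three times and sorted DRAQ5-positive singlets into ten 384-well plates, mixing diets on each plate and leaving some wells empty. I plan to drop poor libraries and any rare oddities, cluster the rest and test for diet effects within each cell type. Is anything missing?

Add a step for red-cell carryover, which may be far too common to discard as an oddity. DRAQ5 confirms that a nucleus is present, but it does not rule out a reticulocyte alongside. A third or more of your acceptable libraries could contain haemoglobin transcripts, occasionally in very large amounts that crowd out other genes.

1. For each well, compute log(normalised CPM + 1) for Hba-a1, Hba-a2, Hbb-bs and Hbb-bt and take the mean. Save the percentage of globin counts as well.
2. View the distributions of that mean and each gene. Stepped peaks suggest co-sorting, while a flat background extending to your empty wells suggests free RNA.
3. Place tier boundaries at the dips, or leave the mean continuous if it has none.
4. Keep identifiable leukocytes that have sufficient reads outside globin.
5. Fit diet plus tier, accounting for mouse and plate, for both expression and gene detection. This is the essential change.
6. Check whether tiers follow diet, animal, plate or cluster, and whether the diet effects remain in the globin-free tier.

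That expected frequency rests on limited evidence, so rely on your own distributions.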